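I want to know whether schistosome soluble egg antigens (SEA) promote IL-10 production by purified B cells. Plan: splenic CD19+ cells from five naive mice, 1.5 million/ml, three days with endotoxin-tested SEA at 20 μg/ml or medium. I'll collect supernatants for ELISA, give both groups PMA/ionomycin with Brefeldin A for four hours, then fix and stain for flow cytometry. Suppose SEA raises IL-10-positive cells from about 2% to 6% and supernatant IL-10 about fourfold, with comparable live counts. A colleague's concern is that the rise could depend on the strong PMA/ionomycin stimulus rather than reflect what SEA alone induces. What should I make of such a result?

The result would show that SEA promotes IL-10 production by purified B cells. The colleague's concern would matter if flow cytometry were the only readout, because PMA/ionomycin reveals cells capable of making IL-10, including some that were not yet secreting it. However, the supernatants are collected before that stimulus is added, so it cannot have caused the fourfold rise by ELISA. Comparable live counts rule out a simple difference in cell number, and both groups receive identical restimulation for staining. The two readouts therefore agree: SEA alone increases IL-10 secretion about fourfold and roughly triples the fraction of IL-10-competent B cells, from 2% to 6%.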